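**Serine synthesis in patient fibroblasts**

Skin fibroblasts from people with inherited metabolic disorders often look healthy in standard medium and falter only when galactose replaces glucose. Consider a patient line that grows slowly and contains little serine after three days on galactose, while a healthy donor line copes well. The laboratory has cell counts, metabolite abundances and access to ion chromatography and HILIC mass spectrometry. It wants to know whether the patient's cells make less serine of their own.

Establish the defect on galactose, then measure it with a brief pulse of labeled glucose. The tracer need not be the sugar the cells grew on. Glucose labels the serine precursor 3-phosphoglycerate (3-PG) within minutes, and a block built up over days can outlast so short an exposure.

The nutrients already in the medium make poorer tracers. Galactose enters glycolysis slowly, and glutamine puts little label into 3-PG even over days, leaving only weak signals to compare downstream.

1. Grow both lines in unlabeled galactose until the defect appears, typically 72 hours. Seed the slower line more densely so that cell numbers match at harvest.
2. In spare wells, find the lowest dose of [U-¹³C₆]glucose that labels 3-PG well.
3. Add that dose to the existing medium as a small volume of concentrated stock. Do not wash or refeed, since this disturbs the state you want to measure.
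4. Quench and extract separate wells at 10 and 30 minutes, with at least three replicates per line and time.
5. Measure 3-PG and phosphoserine by ion chromatography–MS, and serine by HILIC–MS.
6. Correct for natural abundance, then calculate each labeled fraction as M+3 divided by the sum of M+0 through M+3.
7. Confirm that 3-PG labeling is substantial and similar between lines. If it differs, divide the product fractions by the 3-PG fraction as an approximate correction.
8. Compare the products. Lower phosphoserine and serine labeling points to a block downstream of 3-PG. Favor 10 minutes if phosphoserine plateaus, and 30 if medium serine dilutes the signal.

Evidence for this approach is limited, so also measure pools in unpulsed wells. Accumulated 3-PG with depleted phosphoserine and serine supports a block that preceded the pulse.

The result describes how adapted cells route new glucose. It gives neither absolute flux on galactose nor the usual carbon source, and it could miss a defect that glucose reverses within minutes.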